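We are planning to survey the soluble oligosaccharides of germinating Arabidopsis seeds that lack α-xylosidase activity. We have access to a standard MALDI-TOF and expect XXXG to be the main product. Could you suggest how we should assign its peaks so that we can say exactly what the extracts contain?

The customary reading takes 1085 as XXXG plus sodium and 1101 as XXXG plus potassium, but that overlooks a compound. Such extracts contain oxidized XXXG, which also appears at 1101 when it carries sodium.

Send a portion for high-resolution LC-MS/MS in negative mode. Search at 1061.341 for the unaltered sugar and 1077.336 for the oxidized one, then fragment the heavier ion. Oxidized XXXG drops by 136 Da to 941, whereas the usual loss is 120. Name your compounds from that run, and keep 1101 out of any total for unaltered XXXG.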